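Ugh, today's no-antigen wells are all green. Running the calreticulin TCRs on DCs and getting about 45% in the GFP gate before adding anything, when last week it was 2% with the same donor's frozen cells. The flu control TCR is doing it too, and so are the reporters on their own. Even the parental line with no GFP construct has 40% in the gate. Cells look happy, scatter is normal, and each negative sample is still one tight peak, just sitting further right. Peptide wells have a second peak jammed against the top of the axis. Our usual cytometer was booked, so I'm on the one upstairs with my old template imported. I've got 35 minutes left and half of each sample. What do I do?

Turn down the GFP detector voltage or gain. Your imported settings almost certainly don't suit this cytometer, since even the GFP-free parental line has shifted. Moving the gate alone won't rescue the off-scale positives.

Keep the remaining samples on ice and use your time like this:

- In the first five minutes, confirm that the channel uses the 488 nm laser and a roughly 530/30 filter, and clear imported compensation. Run parental cells slowly, lowering the voltage until their peak sits low but fully on scale.
- Briefly run your brightest peptide well and lower it further if the positive peak still touches the top.
- Redraw the gate on unstimulated reporters so about 1% are positive. Check that a flu no-antigen well is back near baseline.
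- Spend the next 20 minutes recording everything at those fixed settings, aiming for 5,000 reporters each. Run the key no-antigen, protein and peptide sets first.
- Keep five minutes for export and cleaning. If you have other colours, squeeze in single-colour controls and compensate later.

If time runs out, keep the cells cold and dark for another slot today, or fix in 1–2% methanol-free formaldehyde for 15 minutes, wash and run tomorrow. Fix the controls too, since GFP may dim.

Keep the first files, because regating may recover percentages, although the clipped intensities are unusable.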